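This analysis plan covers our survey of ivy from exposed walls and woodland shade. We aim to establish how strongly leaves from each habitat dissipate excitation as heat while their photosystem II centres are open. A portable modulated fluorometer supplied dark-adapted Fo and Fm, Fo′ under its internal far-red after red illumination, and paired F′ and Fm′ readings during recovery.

A hasty estimate could understate dissipation, because internal far-red can boost the measuring beam and inflate Fo′. We will therefore divide far-red readings by the far-red on/off signal ratio of an inert fluorescent standard measured at identical settings. After subtracting photosystem I background throughout (testing around 30% of Fo), we will calculate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo. For each leaf, we will also regress Fm/F′ − 1 on Fm/Fm′ − 1 with centres reopened. The slope, drawn from nearly simultaneous readings, should reproduce the ratio of open-centre to closed-centre quenching.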